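A hasty reader, seeing some glucose-starved yeast lose their green fluorescence, would conclude that those cells had turned a gene down. Yet the reporter mNeonGreen dims even when made constantly. Some starved cells become acidic inside, and the acid probably quenches the protein.

A similar mistake awaits microscopists who trigger signalling with blue light and follow it with a luciferase sensor. Light near 440 nm can briefly suppress the sensor's cyan emission, shifting its colour ratio as though the cells had responded. The chemistry differs, but in both cases the intervention acts on the measuring device itself.

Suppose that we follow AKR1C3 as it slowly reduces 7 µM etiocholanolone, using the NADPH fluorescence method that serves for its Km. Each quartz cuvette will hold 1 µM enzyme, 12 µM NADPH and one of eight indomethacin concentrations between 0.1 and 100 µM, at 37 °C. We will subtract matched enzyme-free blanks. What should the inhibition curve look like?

Once again, the experimental variable has direct access to the source of light, so the signal can move without any change in catalysis. Indomethacin corresponds to starvation or the blue pulse, and NADPH, which it dims, to the reporter protein.

The analogy cannot supply the shape of the error. In this system, low substrate and inhibition leave a very small slope, and blanks can decline faster than complete reactions, particularly at high doses. In microplates this gives erratic activities, some negative and some far above 100%, which could be mistaken for complete inhibition or activation, and our cuvettes may do the same.

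A good Km therefore does not validate fluorescence for this IC50. Nor does calibrating NADPH at each dose help, since a scale factor cannot change a rate's sign. Whereas the other cases yield to a change of colour, the remedy here is to measure product. Stop reactions with 200 µL cold acetonitrile at about 1000 seconds, having confirmed linearity. Add methyltestosterone as internal standard, extract, derivatise, and quantify the diol by GC-MS. Confirm that blanks contain none, and fit percent activity against dose.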